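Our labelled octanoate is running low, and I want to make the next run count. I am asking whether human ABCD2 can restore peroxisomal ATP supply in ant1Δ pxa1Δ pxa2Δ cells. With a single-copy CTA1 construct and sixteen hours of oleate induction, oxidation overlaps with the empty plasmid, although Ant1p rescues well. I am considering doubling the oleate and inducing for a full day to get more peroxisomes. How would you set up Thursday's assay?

I would take the oleate out. It supplies oleoyl-CoA, which is thought to compete with ATP for ABCD2, so doubling it works against you. Ant1p can rescue perfectly well under conditions that conceal ABCD2.

Start selective 0.5% glucose precultures on Tuesday morning. On Wednesday evening, inoculate medium made with 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at ph 6, and your supplements. Keep it free of added fatty acids, including the oleate in Tween 80, and grow at 28°C. These cells will be induced well enough to oxidize octanoate.

On Thursday, run your usual assay, spending the label first on replicates of ethanol-grown ABCD2 and empty-plasmid cells. I expect those to separate. Use what remains on the same pair grown with oleate added, where competition predicts less separation.

That explanation has not been tested with purified ABCD2, and the switch of carbon source has other effects on the cell. If oxidation rises, check ATP itself with a peroxisomal ATeam sensor, which will cost you no isotope.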